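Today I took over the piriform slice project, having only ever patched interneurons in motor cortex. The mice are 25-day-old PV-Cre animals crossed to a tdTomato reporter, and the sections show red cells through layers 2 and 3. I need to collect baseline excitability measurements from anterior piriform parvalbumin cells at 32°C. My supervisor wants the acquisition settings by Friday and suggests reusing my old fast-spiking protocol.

Does changing regions give me a reason to expect different cells? It would if I were relying on a transgene that labels a narrow subset, particularly if the label became scarce or shifted layers. That is what happens with G42, whose piriform cells have high resistance and adapt strongly.

These animals are PV-Cre, though. That driver labels the class broadly, and nearly all the cells it marks in piriform cortex contain parvalbumin. They are fast-spiking there, so my old protocol is a sensible starting point.

I will plan for input resistances around 75 MΩ, half-widths near 0.4 ms, little adaptation and maximum rates approaching 200 Hz. At that resistance, a 50 pA step moves the membrane just under 4 mV, which suits passive measurements. Rheobase should be several hundred picoamps, so I will keep the large depolarizing range and refine the steps near threshold. I will also keep sampling at 50 kHz for the narrow spikes.

I can send those settings today and start recording with my usual access resistance and bridge balance checks.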